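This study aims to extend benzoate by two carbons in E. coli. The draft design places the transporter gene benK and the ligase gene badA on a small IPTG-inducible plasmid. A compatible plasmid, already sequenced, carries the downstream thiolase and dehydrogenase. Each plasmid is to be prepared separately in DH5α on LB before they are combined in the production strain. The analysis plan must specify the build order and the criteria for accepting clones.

Construction. We will copy the thiolase and dehydrogenase onto the small plasmid before or while joining benK to badA. No intermediate will carry that pair alone, and duplication on the second plasmid is acceptable.

Rationale. Omitting IPTG and benzoate does not ensure that the pair is idle, because promoters leak and yeast extract supplies traces of benzoate derivatives. CoA would probably accumulate as unusable benzoyl-CoA, eliminating correct transformants. The downstream enzymes make thioesters that hydrolyze more readily, and even slow turnover may return enough CoA. We therefore expect four genes to clone more easily than two.

Acceptance. A clone must have the correct sequence, form thioester, and show uptake, since losing either activity could also permit survival. We will compare its growth with a BenK-free control from 0 to 10 mM benzoate, with and without IPTG. Greater sensitivity will indicate transport.

Uncertainty. The mechanism has not been measured directly, and no success rates exist to set a colony quota. Comparing recovery of the two-gene design on defined medium and LB would help test it.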